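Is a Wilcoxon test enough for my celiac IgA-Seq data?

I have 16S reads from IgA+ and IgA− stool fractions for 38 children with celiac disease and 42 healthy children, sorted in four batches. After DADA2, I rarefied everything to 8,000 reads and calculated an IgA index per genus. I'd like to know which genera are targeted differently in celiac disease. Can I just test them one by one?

Go back to your unrarefied totals first. A child whose fractions gave 80,000 and 10,000 reads now looks balanced, yet that eightfold gap may still affect the index. If such gaps are commoner in one group, Wilcoxon could attribute them to celiac disease. Evidence on how large this gets is limited, so measure it.

Give every child a value of rel_depth = log2(raw IgA+ reads / raw IgA− reads), and graph it by diagnosis and batch. You need overlap between diagnoses. Without it, the contrast stays confounded unless you resequence to similar depths.

Next, remove genera missing from at least 75% of children in any batch. Ask whether rel_depth and batch explain the index profiles using Euclidean PERMANOVA, then add diagnosis, shuffling within batches.

Replace Wilcoxon with index ~ diagnosis + rel_depth + batch + age + sex. Apply FDR correction, and bootstrap because the index is far from normal. Show the fit without rel_depth too. A convincing genus keeps its direction across batches and holds up after adjustment, among children with similar ratios, and with zeros excluded.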